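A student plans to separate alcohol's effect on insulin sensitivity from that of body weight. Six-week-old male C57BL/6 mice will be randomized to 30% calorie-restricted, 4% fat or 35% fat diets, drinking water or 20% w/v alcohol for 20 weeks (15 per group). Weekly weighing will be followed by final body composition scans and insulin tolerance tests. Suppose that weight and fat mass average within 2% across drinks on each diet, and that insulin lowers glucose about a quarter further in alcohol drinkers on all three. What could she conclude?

An insulin tolerance test follows the fall in blood glucose after an insulin injection, so a deeper fall indicates greater whole-body sensitivity. Fatter mice usually respond less. The three diets should create a range of body sizes, and randomization lets her compare alcohol with water at each level.

Ethanol supplies about 7 kcal per gram, so it could have changed fatness and affected the test by that route. For this to explain her result, the drinkers would need to be appreciably leaner. Her measurements show that weight and fat mass match within 2%, far too small a difference to account plausibly for a response a quarter larger on all three diets.

Provided the difference is clear against the variation among mice, she could conclude that chronic alcohol intake increases insulin sensitivity, as measured by this test, in male C57BL/6 mice independently of body weight and total fat mass. Its consistency across diets indicates that the effect holds under calorie restriction, low-fat feeding and high-fat feeding alike.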